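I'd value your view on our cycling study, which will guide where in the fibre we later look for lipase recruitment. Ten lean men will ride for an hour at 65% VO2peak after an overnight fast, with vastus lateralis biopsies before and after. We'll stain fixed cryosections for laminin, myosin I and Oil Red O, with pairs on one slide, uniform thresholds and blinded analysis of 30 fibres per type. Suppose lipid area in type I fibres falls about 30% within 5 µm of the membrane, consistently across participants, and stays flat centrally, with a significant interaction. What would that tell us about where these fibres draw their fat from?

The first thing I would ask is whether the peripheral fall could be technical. The same question applies to the flat centre, since your conclusion needs both readings to be right. Could Oil Red O register a central loss if there were one? All your measurements rest on that one dye, so neither consistency across participants nor a significant interaction can test it. Pairing and blinding cannot remove an error common to every section.

Reasoning takes me only as far as that doubt. The direction of the error is suggested by a small amount of experimental evidence. Oil Red O tends to weight lipid towards the periphery, and can make depletion look confined to the rim when BODIPY 493/503 shows it about equally in the centre. The cause is uncertain, but your supposed result is just what that bias would produce.

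I would therefore report a fall in peripheral staining and say that central depletion may have been missed. It would not establish that these fibres prefer peripheral fat, and aiming the lipase study at the membrane would risk overlooking much of the response. Reserve adjacent sections for BODIPY, and see whether the centre still stays flat before you choose a region.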